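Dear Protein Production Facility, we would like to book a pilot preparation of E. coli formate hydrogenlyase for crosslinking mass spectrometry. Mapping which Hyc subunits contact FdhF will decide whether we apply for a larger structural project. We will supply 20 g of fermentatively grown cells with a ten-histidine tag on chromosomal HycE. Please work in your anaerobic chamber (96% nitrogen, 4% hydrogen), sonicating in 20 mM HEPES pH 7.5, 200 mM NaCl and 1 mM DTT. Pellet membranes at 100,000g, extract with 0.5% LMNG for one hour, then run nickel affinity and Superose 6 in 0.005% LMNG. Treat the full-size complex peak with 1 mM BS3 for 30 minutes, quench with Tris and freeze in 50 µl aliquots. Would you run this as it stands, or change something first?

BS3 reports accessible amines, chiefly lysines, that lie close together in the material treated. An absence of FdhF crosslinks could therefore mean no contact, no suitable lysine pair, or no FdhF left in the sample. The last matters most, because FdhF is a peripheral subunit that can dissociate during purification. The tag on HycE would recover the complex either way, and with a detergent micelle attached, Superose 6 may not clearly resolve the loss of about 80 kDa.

A convincing peak could thus consume all 20 g of cells and contain nothing to map, and checking afterwards would not recover the material. The conditions therefore need to be chosen for FdhF retention. Moderate salt and mild detergent look suitable, and excluding oxygen would ordinarily seem the safest course, so the protocol itself gives no clear warning.

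The difficulty has been seen experimentally with this complex, though the data are limited, and is not predictable from its chemistry. Purification in a hydrogen-containing anaerobic chamber loses essentially all FdhF, whichever lysis method is used. Purification in air retains a substoichiometric amount, although it damages the nickel-iron site and detaches the membrane arm from some particles. Whether an anaerobic atmosphere without hydrogen would avoid both problems is unknown.

The preparation should be moved into air, from lysis through the BS3 reaction, with the stated buffers and concentrations unchanged. Partial occupancy is enough to identify neighbouring subunits. About 5 g of cells should be processed first, and FdhF confirmed in the earlier, full-size peak by SDS-PAGE and mass spectrometry, before the remaining 15 g is committed. The resulting map will describe the air-exposed enzyme.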